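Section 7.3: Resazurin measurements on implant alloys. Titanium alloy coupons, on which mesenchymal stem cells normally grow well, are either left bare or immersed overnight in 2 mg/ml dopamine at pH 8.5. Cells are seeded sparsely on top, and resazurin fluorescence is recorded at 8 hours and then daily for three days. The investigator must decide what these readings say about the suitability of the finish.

Ranking finishes by one reading misleads, because the order can reverse. Polydopamine strengthens initial attachment, but touching it slows proliferation, even when free polydopamine is harmless. Expect coated coupons to lead at 8 hours and trail over days one to three.

Subtract cell-free coupon blanks and divide by the same day's bare value. Then normalize fluorescence to DNA content. Lower fluorescence with unchanged fluorescence per cell indicates a smaller population and does not establish toxicity. Since findings vary between laboratories, verify the slowdown on your own coupons with Ki67 staining.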